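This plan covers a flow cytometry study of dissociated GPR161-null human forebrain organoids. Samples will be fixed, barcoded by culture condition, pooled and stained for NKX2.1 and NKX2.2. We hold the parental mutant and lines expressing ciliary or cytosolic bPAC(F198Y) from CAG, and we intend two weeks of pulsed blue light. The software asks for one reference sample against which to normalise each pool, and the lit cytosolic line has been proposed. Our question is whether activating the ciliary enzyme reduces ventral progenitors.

The lit cytosolic sample will not be the reference. Prolonged activation of strongly expressed bPAC reduces ventral progenitors in these organoids with or without ciliary targeting. Dividing one reduced fraction by another could give a ratio near one and conceal a real ciliary effect. Barcoding and pooling even out staining, but they cannot remove a change in fate that occurred in culture.

1. Each differentiation will include six conditions, namely the parental, ciliary and cytosolic lines, each lit and dark. Lit plates will receive 100 ms at 470 nm every two minutes for two weeks.

2. Every condition will receive its own barcode. After separating the barcodes and gating single cells, we will apply common marker gates across the pool and export the NKX2.1- and NKX2.2-positive fractions without normalisation.

3. For each line and marker, the light response will be the lit fraction divided by that line's dark fraction from the same differentiation. A ratio below one indicates a reduction. The ciliary line's ratio is the primary outcome, and independent differentiations will serve as replicates.

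4. We will compare the lit cytosolic line with the lit parent. A lower ventral fraction in the cytosolic line means it is not inert. We expect that outcome, and we expect no shift in the parent from light alone.

5. Dark fractions will be displayed for all three lines, because F198Y retains low activity without illumination.

6. A reduction in the ciliary line will be taken to show that activating ciliary bPAC is sufficient. We will not conclude that the cAMP has to come from cilia. If the two constructs give similar ratios, we will report that both reduce ventral progenitors, without claiming equal potency.

The analysis template will list both lit bPAC lines as treatments, each paired with its own dark sample.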